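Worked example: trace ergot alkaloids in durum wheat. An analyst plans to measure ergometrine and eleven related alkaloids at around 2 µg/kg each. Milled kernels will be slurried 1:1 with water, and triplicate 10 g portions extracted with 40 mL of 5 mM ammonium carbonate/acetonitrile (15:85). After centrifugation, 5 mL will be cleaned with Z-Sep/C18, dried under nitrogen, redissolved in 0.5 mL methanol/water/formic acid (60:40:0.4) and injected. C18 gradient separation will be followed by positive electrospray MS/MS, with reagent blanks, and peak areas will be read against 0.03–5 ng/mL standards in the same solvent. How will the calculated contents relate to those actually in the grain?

Your standards reach the electrospray in clean solvent, whereas your samples arrive with whatever wheat components survive clean-up. Each 10 g of slurry holds 5 g of grain in roughly 45 mL of liquid, so concentrating 5 mL to 0.5 mL gives about 1.1 g of grain equivalent per mL. The alkaloids land comfortably in range at about 2 ng/mL, but in a very concentrated matrix.

Z-Sep/C18 removes much of the lipid while leaving many polar compounds. These compete for ionisation, and at this loading signal losses of tens of percent are plausible. Ergometrine is especially exposed because it elutes early, near poorly retained material. Nothing cancels this effect: reagent blanks contain no wheat, and triplicates share the same suppression.

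Losses during extraction, clean-up and redissolving also go uncorrected, since the standards skip those steps. They are probably smaller with this suitable alkaline extractant, but they push in the same direction.

Expect the calculated contents to be too low, by different amounts for different alkaloids, with ergometrine probably among the worst. The exact factors need measuring, and an individual compound could show enhancement. Spike blank durum extract after preparation and compare its slope with the solvent curve, then spike before extraction to measure recovery separately. Quantify with matrix-matched standards corrected for recovery, standard addition or labelled internal standards. Dilution alone offers limited help, since fiftyfold would put you at the bottom of your curve.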